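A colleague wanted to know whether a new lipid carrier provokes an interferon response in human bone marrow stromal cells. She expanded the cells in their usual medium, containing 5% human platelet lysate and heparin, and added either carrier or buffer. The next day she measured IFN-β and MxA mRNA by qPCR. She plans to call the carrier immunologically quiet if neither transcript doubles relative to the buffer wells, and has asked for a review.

A quick verdict of "quiet" could clear a carrier that does induce interferon. Platelet lysate can activate this pathway itself, so the buffer wells may already be stimulated. Fold change is 1 + S/B for added signal S and baseline B, so a high baseline hides induction. The evidence comes from one glioblastoma line and one lysate used with heparin, so she needs to check her stromal cells directly.

She should move some cells into 10% fetal bovine serum (FBS) without heparin for two or three passages, as a first guess. Reducing lysate to 2.5% is no dependable substitute. She should then compare untreated cells in FBS, FBS plus heparin, and lysate at equal density, using three independent cultures. The readouts are phospho-STAT1, total STAT1, IFN-β and MxA, with every 2^(−ΔΔCt) calculated against the FBS control.

Once the FBS baseline is low and stable, and the cells respond to interferon and transfected poly(I:C), she can retest the carrier there. If both media give equally low baselines and similar responses, her original design stands.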